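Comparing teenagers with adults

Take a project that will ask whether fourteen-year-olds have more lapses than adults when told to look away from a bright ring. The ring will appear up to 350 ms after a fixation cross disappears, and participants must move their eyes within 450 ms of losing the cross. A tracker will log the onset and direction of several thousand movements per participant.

Overall error rates cannot settle this question. In urgent human testing, gaze is drawn to the cue about 100 ms after its onset, taking accuracy below chance before it rebounds. Whichever group responds earlier can therefore score worse without lapsing more.

Plot each group's proportion correct against movement onset minus ring onset, retaining fast guesses. Published results are mixed across labs, so let these curves show where accuracy stabilises. If either keeps rising, first try relaxing the deadline and sampling past 300 ms. Count as lapses only the errors on each group's own plateau.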